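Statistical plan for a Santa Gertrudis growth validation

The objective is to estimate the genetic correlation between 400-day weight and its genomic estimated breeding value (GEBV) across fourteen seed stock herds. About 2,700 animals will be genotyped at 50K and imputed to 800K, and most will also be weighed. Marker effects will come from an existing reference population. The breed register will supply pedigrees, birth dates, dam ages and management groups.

**Rationale.** The GEBV residual variance will be estimated from the data. Fixing it near zero presumes a GEBV heritability of 1, whereas estimates in beef cattle with imputed genotypes and recorded pedigrees range from near 1 down to about 0.4. For at most two additional parameters, the free model exposes GEBV variation that does not follow the pedigree. Whether it also gives a better estimate of prediction accuracy is unsettled.

**Animals.** Members of the reference population will be excluded, as will animals whose genotypes conflict with the register. The relationship matrix will trace at least three ancestral generations wherever available.

**Records.** Weights will be pre-adjusted for animal age and dam age. Contemporary groups will be defined by herd, season, sex and management group, and those holding a single record will be dropped.

**Model.** Bivariate REML will be used. The GEBV will be modelled with a mean, an additive animal effect and a residual. Weight will be modelled with contemporary group, an additive animal effect, maternal genetic and permanent environmental effects, and a residual. Both additive variances, their covariance and both residual variances will be free. Because many animals will have both records, the residual covariance will also be estimated.

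**Derived quantities.** With Va denoting additive variance and Ve residual variance:

GEBV heritability = Va(GEBV) / [Va(GEBV) + Ve(GEBV)]

Genetic correlation = additive covariance / √[Va(GEBV) × Va(weight)]

**Interpretation.** A heritability near 1 with a small standard error will indicate that a near-zero residual is adequate. A value clearly below 1 will prompt a review of parentage, sample identity, imputation and relatedness before any cause is stated.

**Reporting.** The primary results table will present the genetic correlation and GEBV heritability in adjacent columns, both taken from the fit with free residuals and both accompanied by standard errors.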